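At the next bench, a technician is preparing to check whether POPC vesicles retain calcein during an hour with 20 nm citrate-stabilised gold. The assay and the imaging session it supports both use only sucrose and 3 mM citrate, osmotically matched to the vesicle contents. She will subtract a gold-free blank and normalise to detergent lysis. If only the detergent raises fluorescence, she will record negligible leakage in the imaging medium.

Her plan is sound. Attribution becomes a problem in saline, where 10 nm citrate-stabilised gold and NaCl jointly make fluid phosphocholine vesicles leak even though the salt-only blank stays flat. Here, neither the assay nor the imaging involves added NaCl, and the osmolarity is balanced, so that joint effect has no way to arise. Negligible release is the expected outcome for this gold in sucrose, and her wording already names the medium. She should run the check as planned and proceed to imaging.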